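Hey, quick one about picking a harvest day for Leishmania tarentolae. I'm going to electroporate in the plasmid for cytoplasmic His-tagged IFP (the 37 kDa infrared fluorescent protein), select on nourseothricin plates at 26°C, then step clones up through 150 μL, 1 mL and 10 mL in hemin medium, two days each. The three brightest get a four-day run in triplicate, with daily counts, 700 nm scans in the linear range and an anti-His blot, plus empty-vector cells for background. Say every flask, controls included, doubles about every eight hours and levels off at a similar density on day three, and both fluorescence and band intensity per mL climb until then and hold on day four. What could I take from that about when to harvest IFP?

Let's start with what each readout sees. The scan sees folded IFP carrying its chromophore, plus background, while the blot sees His-tagged protein whether it glows or not. Could we just be watching cells accumulate? Without IFP, we'd get the same growth curve, but fluorescence would match the empty-vector flasks and there would be no specific 37 kDa band. Provided our signals stand above those controls, we're following product.

Could the fluorescence plateau mean that chromophore ran out while protein kept accumulating? Then we'd see the band keep strengthening on day four. It holds too, so with an unsaturated blot, that explanation has little room. Substantial degradation would pull the band down, and we don't see that either.

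So we can harvest on day three, as the cultures reach their plateau. Yield per mL rises along with cell number, and growth matching the controls suggests that IFP imposes little burden. Day four gives us some scheduling slack but no extra protein. We haven't shown that each cell makes more on day three, but total yield is what we need. If we change the inoculum or flask size, we should harvest at that same growth stage, using counts and a quick scan to find it.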